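When does seeing nothing mean that nothing happened? In fission yeast, a DNA-cutting enzyme is often judged by how many cells it kills. If it cuts near an expendable chromosome end, the cells build a replacement end and live, so thorough cutting goes unnoticed.

In patient fibroblasts, staining for the copper transporter ATP7A works well only when the protein is packed into the Golgi compartment. A normal amount, spread thinly, can be mistaken for none. Each method needs a second condition to hold: the cut must be lethal, or the protein concentrated.

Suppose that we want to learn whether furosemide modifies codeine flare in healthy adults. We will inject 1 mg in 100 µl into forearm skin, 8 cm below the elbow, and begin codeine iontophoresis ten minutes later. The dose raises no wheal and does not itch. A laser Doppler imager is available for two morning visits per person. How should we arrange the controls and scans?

Itch and wheal also carry second conditions, since nerve activity must be felt and fluid must escape. Dilation without them would be overlooked like the survivable cut or the dispersed transporter, and its area wrongly counted as an enhanced codeine response.

A site with neither sign can still flare. Allow for about 3 cm² from saline and a further 3–4 cm² from this dose. Other laboratories' experience is mixed, so establish the background locally.

1. At one visit, inject drug and equal-volume saline into opposite arms, without codeine.
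2. Scan about 25 cm² beforehand, every minute for ten minutes, and through the intended challenge period.
3. Measure the contiguous area exceeding each site's baseline mean plus two standard deviations.
4. At the other visit, repeat with codeine.
5. Subtract the unchallenged drug–saline difference from the challenged one, treating the remainder as approximate because flares overlap.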